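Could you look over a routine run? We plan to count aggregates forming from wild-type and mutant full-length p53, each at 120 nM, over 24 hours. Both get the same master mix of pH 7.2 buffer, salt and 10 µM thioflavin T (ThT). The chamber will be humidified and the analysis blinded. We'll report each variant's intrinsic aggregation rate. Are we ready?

You want an intrinsic rate, yet both proteins will assemble surrounded by the molecule that detects them. A sensor has to interact with its target, and that can move the baseline in every group at once. Neuroscientists meet this when heavy expression of a calcium indicator makes the hippocampal cells under study more excitable, possibly by soaking up calcium.

Your sensor is ThT, at roughly an eightyfold excess. With dilute p53 it holds aggregation back, probably by attaching to species on their way to becoming aggregates. You would underestimate the rates, and a shared master mix doesn't guarantee that both variants are slowed equally.

Please change the mix first. As little as 10 µM inhibits, while 1 µM makes individual aggregates visible with no significant effect. Filter your stock, measure its concentration by absorbance, and start at 1 µM. Run a short series with 0, 0.5, 1, 5 and 10 µM, bringing all to equal dye at the end so that staining is comparable. Then go ahead with the lowest concentration that you can image live and whose counts, areas and intensities match the zero-dye incubation.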